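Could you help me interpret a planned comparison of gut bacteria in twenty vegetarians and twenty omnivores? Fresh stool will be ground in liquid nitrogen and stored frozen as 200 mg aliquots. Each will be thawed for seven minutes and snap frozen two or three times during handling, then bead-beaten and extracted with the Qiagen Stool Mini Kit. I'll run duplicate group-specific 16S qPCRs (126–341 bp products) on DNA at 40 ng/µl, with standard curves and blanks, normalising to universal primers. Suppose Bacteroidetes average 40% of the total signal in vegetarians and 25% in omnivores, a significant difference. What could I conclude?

You could conclude that Bacteroidetes make up a larger share of the bacterial 16S signal in your vegetarians, by 15 percentage points, or 1.6-fold. This is an association between diet and relative abundance.

Repeated thawing might give one pause, since it can damage cells and DNA. However, two or three seven-minute thaws total only about 14–21 minutes, mostly cold, which allows little growth or degradation. Your short amplicons tolerate some DNA fragmentation, and both groups receive the same handling, so thawing is very unlikely to create a gap this large. Grinding evens out variation within each stool, while bead-beating, standard curves and universal-primer normalisation make this a fair comparison.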